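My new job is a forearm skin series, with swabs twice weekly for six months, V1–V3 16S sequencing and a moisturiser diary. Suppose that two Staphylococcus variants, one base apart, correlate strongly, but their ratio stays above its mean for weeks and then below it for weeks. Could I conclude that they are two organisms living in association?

I'd be reading a changing proportion as proof of separate containers. Yet two items can always be packaged together and still shift in total, if packages hold different mixtures and their numbers change.

My packages would be strains, each carrying both variants in different copy numbers. That is a probable reason for drift among oral variants, though on skin it's only my suspicion. If it applies, I'd be turning gene copies into an extra organism and inventing a partnership.

I couldn't conclude it, then. Autocorrelation doesn't rule out a shared cell, any more than flatness proves one. I'll classify both sequences and search whole staphylococcal genomes, since one reference sequence per species hides variant copies. Exact matches at separate loci in one genome, with tight covariation, would justify merging, with a note that several strains may contribute. If no genome has both, I'll leave the pair unresolved and count both ways, because drafts often collapse rRNA copies. If our claim hangs on it, I'll sequence the volunteer's isolates.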